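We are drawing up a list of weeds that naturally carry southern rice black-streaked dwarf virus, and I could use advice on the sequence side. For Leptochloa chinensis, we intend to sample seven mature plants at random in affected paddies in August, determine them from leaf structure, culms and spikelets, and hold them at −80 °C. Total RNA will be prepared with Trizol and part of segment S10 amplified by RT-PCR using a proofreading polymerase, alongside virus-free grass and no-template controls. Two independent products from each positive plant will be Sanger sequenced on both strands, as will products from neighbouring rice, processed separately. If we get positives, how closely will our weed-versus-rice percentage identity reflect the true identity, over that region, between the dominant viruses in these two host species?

Very closely. For the plants sampled, your figure should match the true identity over that region, usually to the base, once primer sequences and poor read ends are trimmed.

Sanger sequencing of a PCR product reads the majority base at each position, which is the dominant sequence you want. Scattered copying errors stay below detection, and two independent products read on both strands would expose an occasional early error or miscall. Separate processing and the negative controls guard against rice amplicons being mistaken for weed virus. For scale, even one wrong base in a 700-base product would shift identity by only about 0.14 percentage points.

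Could the virus be credited to the wrong grass? That would be a real risk with seedlings, but you are examining mature plants with spikelets. The slender panicle branches and tiny, several-flowered, awnless spikelets of Leptochloa chinensis, together with its leaves and culms, separate it readily from rice, Echinochloa and other common paddy grasses. You can report the value as the identity between the viruses in these two hosts.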